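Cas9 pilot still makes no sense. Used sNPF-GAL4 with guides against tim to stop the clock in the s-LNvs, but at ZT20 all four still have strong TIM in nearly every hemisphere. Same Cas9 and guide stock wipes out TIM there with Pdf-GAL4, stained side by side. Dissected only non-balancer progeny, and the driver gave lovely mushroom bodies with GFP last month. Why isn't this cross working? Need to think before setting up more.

My best bet is that this sNPF-GAL4 is weak or absent in the s-LNvs. The cells make sNPF, but a driver needn't reproduce the whole pattern, and lovely mushroom bodies only tell me that it works in Kenyon cells. An sNPF-GAL4 can be bright there yet label only an occasional s-LNv or LNd, or none, though lines may differ and this one needs its own count. The Pdf-GAL4 result clears the Cas9, guides and staining, and four positive cells in nearly every hemisphere looks more like no editing than patchy editing.

Before repeating the cross, I'll look at sNPF-GAL4 driving GFP, co-stained for PDF, in about ten brains of each sex I plan to use. I'll find the s-LNvs by PDF first, then count how many have GFP, with the mushroom bodies confirming that the cross and staining worked. Nuclear GFP would be easiest to score. If last month's slides or stacks include the accessory medulla, I can get a first hint today, though I need PDF to be sure of the cells.

1. If the s-LNvs have no GFP, or only the odd cell does, the driver is the problem, and more of the same cross won't help. I'd switch to another line, perhaps an sNPF T2A-GAL4 knock-in, and check it against PDF first.

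2. If GFP is faint but present in most cells, there may be too little Cas9 and guide, or expression may start too late. I'd try two driver copies or flies aged another week or two, although a stronger driver is the better investment.

3. If GFP is strong in all four, I'd question what the dissected flies inherited. Picking non-balancer progeny wouldn't protect me from nonvirgin mothers or a mixed driver stock. I'd PCR siblings for GAL4 and Cas9, then reset with fresh virgins.

For actually stopping the s-LNv clock, I already have a working tool in Pdf-GAL4, provided I can accept hitting the l-LNvs too. If I need to spare those, R6-GAL4 or an s-LNv split-GAL4 is worth validating. Either would also be much cleaner for behavior than sNPF, which is expressed widely, including in some LNds.

Whichever driver I choose, I'll confirm TIM loss in PDF-positive cells at ZT20, with Pdf-GAL4 alongside, before scaling up. For now, the GFP cross is the only one to set.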